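A reading fed by several sources overstates whichever one gets all the credit. When enzyme is shaken with a carrier, activity leaves the solution both through attachment and through inactivation of molecules that never attach. Calling the entire loss attachment exaggerates the yield, especially when little really binds.

When virus-like particles are chemically dyed, stray cell vesicles in the preparation react too, and can take most of the colour. Dividing the total dye by the particle count then makes poorly labelled particles look well labelled.

**Exercise**

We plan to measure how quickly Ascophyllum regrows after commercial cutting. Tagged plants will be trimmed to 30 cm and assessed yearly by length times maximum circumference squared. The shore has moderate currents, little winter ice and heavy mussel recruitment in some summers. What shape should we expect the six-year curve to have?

**Solution**

Circumference sums everything within the bundle, so foreign bulk becomes apparent plant mass. Shoots correspond to the attached enzyme or intended particles, and trapped mussels to the inactivation or vesicles. Expect real regrowth overlaid with false peaks after heavy settlement, which could suggest that the bed is ready for cutting too soon.

Cleaning the tagged plants would distort the curve as well, since shoots joined by byssus threads break when parted. Give up the tighter calibration of maximum circumference, and measure length and girth 2–3 cm above the holdfast throughout. Calibrate on comparably cut plants outside the plots, weighed clean, and judge recovery from plot totals.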